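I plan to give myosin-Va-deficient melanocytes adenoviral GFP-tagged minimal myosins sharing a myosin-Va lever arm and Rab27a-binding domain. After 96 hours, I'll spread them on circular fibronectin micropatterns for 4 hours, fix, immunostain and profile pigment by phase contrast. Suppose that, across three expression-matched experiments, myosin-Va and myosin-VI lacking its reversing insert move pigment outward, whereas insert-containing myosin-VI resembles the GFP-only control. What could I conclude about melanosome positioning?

Let's start with distance and time. A melanosome must travel roughly 10 to 20 µm from the central cluster to the edge. At a rough motor speed of 0.05 to 0.5 µm per second, that takes between 20 seconds and seven minutes. Even if only a tenth of the movement is productive, four hours is ample. We are probably seeing a settled distribution, so similar rescue would not imply similar motor speeds.

Could the motors instead shift pigment by changing cell shape or remodeling actin? For shape to explain it, the cell would need to change enough to displace pigment by many micrometers, yet the pattern fixes its footprint. General actin remodeling would have to be produced by two different motor domains but not by the nearly identical insert-containing construct at matched expression. That is unlikely beside the simple explanation that motors targeted to melanosomes pull on actin there. Filaments may move as well as cargo, but that would still be motor-driven dispersal.

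We should also look at the negative result. Pigment in deficient cells is already clustered, leaving little room for further inward movement. An active minus-end motor could therefore look like GFP alone, as could one that failed to reach its cargo. The shared Rab27a-binding domain makes a targeting failure unlikely, and we can check for GFP on melanosomes in the same cells. This floor limits claims about inward transport but does not weaken the two rescues.

We can conclude that plus-end-directed myosin activity linked to melanosomes is sufficient to disperse them in these cells, and that the myosin-Va motor domain itself is replaceable. Because myosin-VI rescues only without its reversing insert, the result favors active, directional movement over passive tethering. It suggests that the relevant actin is organized so that movement toward barbed ends gives net outward displacement, although we have not directly measured filament polarity.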